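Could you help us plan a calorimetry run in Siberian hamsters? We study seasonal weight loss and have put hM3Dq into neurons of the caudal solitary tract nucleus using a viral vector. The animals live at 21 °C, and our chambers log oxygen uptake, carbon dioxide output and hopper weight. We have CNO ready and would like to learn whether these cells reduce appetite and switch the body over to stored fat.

Most people would begin with 1 mg/kg CNO, add receptor-free controls, and compare daily intake and respiratory exchange ratio (RER). However, such strong brainstem activation can tip a small rodent towards torpor, which itself brings little eating and a reliance on fat. Your controls would look normal, since the suppression depends on the receptor. Your priority is therefore to find a dose that changes feeding while the animals stay warm and spend energy normally.

Settle the hamsters in the chambers for three days and collect three more as baseline. Keep a record of ambient temperature, as cool rooms favour torpor. Then test vehicle against 0.03, 0.1, 0.3 and 1 mg/kg. Read body temperature before each injection, two hours later and again at 24 hours.

With both gases in ml/h, work out these values for every hour:

- RER equals VCO2/VO2.
- Expenditure in kcal/h equals (3.941 × VO2 + 1.106 × VCO2)/1000.
- Fat oxidised in mg/h equals 1.67 × (VO2 − VCO2).

Expenditure may recover many hours before RER does, so avoid judging by whole days. Choose the lowest dose that reduces eating with no dip in expenditure or temperature, and build your conclusions on it. Describe stronger doses separately. Should the effects prove inseparable, report them jointly, remembering that cooling with low expenditure only suggests torpor.

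Two checks follow at your chosen dose. For the fuel claim, take food away an hour before daytime dosing and look for an RER below the level at which vehicle animals settle. This removes differences in eating, although delayed gastric emptying remains possible. For the appetite claim, use conditioned taste avoidance to look for malaise.

About 0.03 mg/kg is a reasonable first guess, but it comes from a single circuit in male mice. Only your own titration can establish the hamster threshold.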